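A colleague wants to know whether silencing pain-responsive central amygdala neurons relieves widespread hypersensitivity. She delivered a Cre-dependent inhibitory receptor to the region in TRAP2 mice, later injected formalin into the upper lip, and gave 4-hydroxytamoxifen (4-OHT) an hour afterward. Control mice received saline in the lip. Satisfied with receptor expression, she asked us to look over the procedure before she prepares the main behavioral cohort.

Move 4-OHT to about five hours after the lip injection before preparing more animals. Being held and pricked activates the central amygdala too. The resulting CreER lingers, and 4-OHT works for hours, so her schedule probably puts the receptor into neurons responding to the procedure. Any relief during silencing could then reflect a change in stress or defensive behavior. Saline controls can expose this unwanted labeling, but they cannot show which neurons are responsible in a formalin mouse.

Waiting helps because the response to the needle is brief, whereas formalin keeps the region active as sensitization develops. That later population suits her question, although she may lose cells active only during acute pain.

The evidence for five hours is limited, and the amount of contamination at one hour is unknown. She should compare formalin with saline at two and five hours, including mice given only 4-OHT. The behavioral cohort should get whichever delay brings saline close to that baseline while preserving strong formalin labeling, even if fewer neurons express the receptor.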